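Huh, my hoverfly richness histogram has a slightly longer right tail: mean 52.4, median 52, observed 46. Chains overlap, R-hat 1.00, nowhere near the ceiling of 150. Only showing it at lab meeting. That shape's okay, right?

Yes, that shape is just what you'd expect. Richness can't fall below the 46 species you observed, but there's always some chance that you missed quite a few, so the tail stretches right and nudges the mean above the median. Your chains agree and the ceiling isn't constraining the estimate, so it's fine to show.

For the slide, mark the observed 46 with a vertical line and give the median of 52 with its 95% credible interval. You can sum it up as "We recorded 46 hoverfly species and estimate that we missed about six."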